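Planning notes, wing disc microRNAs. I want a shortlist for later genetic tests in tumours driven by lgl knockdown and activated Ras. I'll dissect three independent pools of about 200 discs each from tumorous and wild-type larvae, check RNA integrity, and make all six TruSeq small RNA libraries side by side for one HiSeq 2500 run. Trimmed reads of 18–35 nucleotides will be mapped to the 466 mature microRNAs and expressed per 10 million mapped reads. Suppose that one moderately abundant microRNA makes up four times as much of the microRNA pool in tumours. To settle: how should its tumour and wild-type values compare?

Follow one copy of your microRNA from disc to read. During dissection it sits inside Argonaute, where most microRNAs last for hours, so short waits in cold buffer should change little if you freeze or lyse the discs in small batches. After extraction, its main hurdle is adapter ligation, where its sequence and folding can make it far easier or harder to capture than its neighbours. Could that create or hide a difference? It has the same sequence and meets the same adapters in all six libraries, so this bias largely cancels in the ratio. Erasing your effect would take a fourfold difference in capture between genotypes, which is implausible in parallel preparations.

It also travels alongside the abundant 30-nucleotide Drosophila 2S rRNA, which falls within your size window and can consume many reads. However, 2S will not map to the mature microRNAs, so it costs depth without entering your denominator. A blocking oligo is worthwhile, but a moderately abundant microRNA should remain well counted on a HiSeq run.

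Finally, it is counted against the other microRNAs. Large changes in a few dominant, unusually well-captured species could shift that denominator, but this is likely to be a modest effect beside a fourfold change in share.

You should therefore expect the tumour value to be about four times the wild-type value, or a log2 difference near 2. That measures its share of the microRNA pool rather than copies per cell, and it is a sound basis for your shortlist.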